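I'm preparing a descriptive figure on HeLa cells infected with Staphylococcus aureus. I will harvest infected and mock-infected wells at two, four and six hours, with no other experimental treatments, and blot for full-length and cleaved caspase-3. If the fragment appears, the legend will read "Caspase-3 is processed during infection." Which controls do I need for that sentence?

A cleaved caspase-3 band appears when the precursor is cut and an antibody recognises the resulting fragment. The blot therefore observes the very event your legend describes.

Interpretation becomes difficult in these infections when protection by Z-VAD-fmk is taken to mean that death requires caspases. That compound also inhibits purified staphopain A, a bacterial protease that speeds epithelial killing. You are adding no such inhibitor and claiming only processing, so the ordinary reading holds.

Collect floating cells together with attached ones, or you may discard much of the signal. Keep lysates cold, load equal amounts of protein, and include a loading control. Run staurosporine-treated HeLa cells as a positive control, with a mock sample for every time point. Use a gel and transfer conditions that retain the fragments at about 17 and 19 kDa, and check that your band lines up with the positive control. Repeat with independent infections.

If the fragment is reproducibly stronger in infected lanes than in mock lanes, use the legend as written.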